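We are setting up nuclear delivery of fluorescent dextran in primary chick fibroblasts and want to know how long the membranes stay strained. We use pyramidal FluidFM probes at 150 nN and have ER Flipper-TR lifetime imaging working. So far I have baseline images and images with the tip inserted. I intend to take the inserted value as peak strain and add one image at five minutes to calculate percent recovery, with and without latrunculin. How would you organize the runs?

Add an image immediately after retraction, because the inserted value may not be the peak. A pyramid leaving the nucleus appears to strain the cell a second time, raising ER and envelope lifetimes further. Your percentage could mistake that for poor recovery.

1. Run the recovery and latrunculin work with sharpened cylinders (1 µm aperture, 50° bevel). They avoid the extra rise and concentrate load near the tip, exposing actin effects that pyramids can obscure. If delivery requires pyramids, run both shapes at similar stiffness.

2. Acquire 18–40 second frames before contact, throughout insertion, straight after retraction and at five minutes. Keep dwell time and retraction speed constant.

3. For the envelope, ER and contact site, compute inserted minus baseline, then first retracted minus last inserted. A positive second difference must not be fitted as relaxation.

4. Compare it with untouched cells and cells left indented for the same total time. Include insertions without dextran delivery, since the rise does not require injection.

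This expectation rests on limited work in human cells. Establish its size and duration in a few chick cultures first.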